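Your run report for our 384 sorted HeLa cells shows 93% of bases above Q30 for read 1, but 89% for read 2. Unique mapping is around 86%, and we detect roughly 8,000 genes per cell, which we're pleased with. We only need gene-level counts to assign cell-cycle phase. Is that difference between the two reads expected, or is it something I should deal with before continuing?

Yes, that difference is expected, and you can carry on. Read 2 usually scores a little lower on Illumina instruments because it is sequenced later, after the clusters have been through more chemistry and strand resynthesis. With 86% unique mapping and 8,000 genes per cell, there is no reason for extra trimming or resequencing.

For phase assignment, remove wells with unusually few genes or high mitochondrial fractions, log-normalise, and use CellCycleScoring in Seurat or score_genes_cell_cycle in Scanpy with the standard human S and G2/M lists. Check that the symbols match your annotation, since older lists include renamed genes such as MLF1IP, now CENPU.

PCNA and the MCM genes should peak around G1/S, and TOP2A and CCNB1 in G2/M. Plot the two scores against each other as well, because they are relative and G1 is simply assigned when both are low, so borderline labels will be approximate.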